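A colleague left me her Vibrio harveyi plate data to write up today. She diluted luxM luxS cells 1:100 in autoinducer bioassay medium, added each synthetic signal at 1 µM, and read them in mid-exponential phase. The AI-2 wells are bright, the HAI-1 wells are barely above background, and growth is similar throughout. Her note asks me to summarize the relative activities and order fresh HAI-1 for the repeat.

Before ordering, I should ask what good HAI-1 would do here. These cells make no AI-2, and their remaining signal, CAI-1, arrives mostly near stationary phase. Two receptors were therefore probably still driving the relay and suppressing LuxR. About a thousandth of the AI-2 light is what I should expect, so darkness cannot condemn the vial.

The informative test is whether it helps a little AI-2. I'll confirm that it is D-HAI-1, then run vehicle, 0.1 µM HAI-1, 0.15 µM AI-2, and the pair. With R as blank-corrected light over optical density, I'm looking for R(pair) above R(HAI-1) + R(AI-2) − R(vehicle), at around twice AI-2 alone. If there is no boost, I'll compare a fresh lot.

Not every lab sees this pattern, so I'll check ours both early and overnight. Late brightness could include accumulated CAI-1, although timing alone won't prove that. My summary will state the strain, medium and growth phase beside the ratio.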